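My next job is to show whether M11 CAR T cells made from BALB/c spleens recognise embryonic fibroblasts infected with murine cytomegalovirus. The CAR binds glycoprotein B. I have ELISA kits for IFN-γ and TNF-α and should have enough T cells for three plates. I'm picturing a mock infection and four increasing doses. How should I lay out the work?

The dose series can't settle this alone. Glycoprotein B on virions triggers mouse M11 cells in vitro without targets, and more virions give more cytokine. Mock targets and control T cells would be negative with either trigger.

Plate one will hold the coculture, with M11, irrelevant-CAR and non-transduced cells.

Plate two gets no fibroblasts. I'll incubate 50,000 cells of each population for 24 hours with medium, purified virions at a multiplicity of 0.5–8, or 1 μg/mL anti-CD3 and anti-CD28. To see whether my cultures release enough antigen, I'll also test cell-free infected and mock supernatants collected over the coculture interval. A blank there would still leave room for virions concentrated near infected cells.

Plate three tests the CAR against infected cells through specific lysis, read as six-hour release of virus-encoded luciferase, so I need to borrow a reporter stock. That assay can miss an active CAR. I'll also stain for surface glycoprotein B and test virus-free transfectants.

I'll attribute plate one to infected cells, free virus or both, and claim cell recognition if staining and lysis support it.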